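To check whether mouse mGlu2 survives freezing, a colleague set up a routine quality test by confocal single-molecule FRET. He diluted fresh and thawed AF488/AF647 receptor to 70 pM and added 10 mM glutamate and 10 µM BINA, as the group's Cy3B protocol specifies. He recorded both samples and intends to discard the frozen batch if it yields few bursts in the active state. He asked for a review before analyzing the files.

He should repeat the test at 1 µM BINA before discarding anything. Under 488 nm light, the dose inherited from Cy3B adds fluorescence that can drown bursts, making sound protein look scarce. Correcting the files cannot bring those events back. A tenfold diluted stock, with glutamate still at 10 mM, should allow clear bursts and complete reorientation. Support for that dose is narrow, so he should compare buffer blanks with and without BINA and verify, using green-excited mouse receptor, that reorientation is equal at 1 and 10 µM.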